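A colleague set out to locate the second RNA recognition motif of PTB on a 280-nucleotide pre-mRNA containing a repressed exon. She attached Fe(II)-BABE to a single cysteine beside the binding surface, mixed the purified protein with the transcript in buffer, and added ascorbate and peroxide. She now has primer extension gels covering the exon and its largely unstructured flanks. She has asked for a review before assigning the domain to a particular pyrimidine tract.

The main change I recommend is to repeat the experiment in dilute nuclear extract with roughly tenfold more conjugate than RNA. Clean buffer avoids radical scavengers, but it leaves a loosely specific protein free to bind and cut at many weak sites. Extract can make the same cleavage pattern stand out more clearly, probably because its RNA-binding proteins occupy those sites. This rests on qualitative evidence from one protein and RNA, so the gain is uncertain and the amounts are starting points.

1. Heat the transcript briefly to 95°C and snap cool it. Use 0.1 µM in 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂.
2. Supply 9% (v/v) splicing-competent nuclear extract, plus 1 mM ATP and 20 mM creatine phosphate, although the need for these supplements is untested. Do not substitute reticulocyte lysate, whose catalase destroys peroxide.
3. Prepare parallel reactions of about 33 µL with 0.9 and 1.2 µM conjugate. A dose that saturates purified RNA may be too low here.
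4. Hold at 30°C for 30–45 minutes, then chill for 5–10 minutes.
5. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA for primer extension.
7. Process mock-conjugated cysteine-free PTB in the same extract. Normalize lanes to invariant background bands and divide each band by its counterpart in this control. Ratios of at least 2 are strong, while those of 1.2–2 are weak and need replication.

She should titrate the conjugate with and without extract and adopt the condition with the highest reproducible ratios. She should also confirm that the variant still represses the exon and that mutating its binding surface or RNA site removes the cuts. If strong cuts are scarce, PTB may be binding in several registers, and a substrate with fewer sites would be preferable. Even a strong contact may be dispensable for repression.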